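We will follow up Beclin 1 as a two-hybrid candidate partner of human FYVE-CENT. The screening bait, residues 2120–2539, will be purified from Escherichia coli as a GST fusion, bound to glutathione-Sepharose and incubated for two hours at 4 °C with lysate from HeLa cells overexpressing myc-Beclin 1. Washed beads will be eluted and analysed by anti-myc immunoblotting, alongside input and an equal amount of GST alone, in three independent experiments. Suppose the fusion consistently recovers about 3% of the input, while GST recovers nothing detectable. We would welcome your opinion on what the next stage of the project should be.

The straightforward reading is that the C-terminal region of FYVE-CENT associates with Beclin 1. Recovering about 3% of the input is respectable for a pull-down, where binding is incomplete and washing removes some of the complex. The result is reproducible, and it supports the two-hybrid finding by a different method.

That reading would be undone if Beclin 1 simply stuck to the beads or tag, which is plausible for an overexpressed coiled-coil protein. However, an equal amount of GST on the same resin recovers nothing, so binding depends on the FYVE-CENT fragment. A poorly folded bacterial fragment could also be sticky, but the same region selected Beclin 1 when expressed in yeast, and nothing here points to aggregation. A lysate protein could bridge the two, which would limit a claim of direct contact without undermining the association.

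The next stage should establish whether the full-length proteins associate at their normal levels. Immunoprecipitate endogenous FYVE-CENT and blot for Beclin 1, then do the reverse, with IgG and depleted-cell controls. Probing for VPS34 and VPS15 will show whether FYVE-CENT associates with the class III phosphatidylinositol 3-kinase complex. In parallel, examine localisation through the cell cycle, particularly at the midbody, given the role of FYVE-CENT in cytokinesis.

Then map the binding regions using truncations and seek a mutation that disrupts binding while preserving expression and folding. Depleting FYVE-CENT and rescuing with the normal or binding-defective protein would test whether the interaction is needed for Beclin 1 localisation and completion of cell division. Purified proteins can settle direct binding if you want to make that claim.

The straightforward reading holds. The pull-down confirms Beclin 1 as a partner of this fragment, and the project should move on to endogenous association and function.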